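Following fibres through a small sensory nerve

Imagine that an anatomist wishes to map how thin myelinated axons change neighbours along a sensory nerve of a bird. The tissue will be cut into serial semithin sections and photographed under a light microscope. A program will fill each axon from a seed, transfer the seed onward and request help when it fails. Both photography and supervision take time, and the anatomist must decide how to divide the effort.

The customary economy is to use every second or third section, but failures per image can rise faster than the image count falls. For mostly small axons in rigidly aligned rat cutaneous nerve at 2.6 pixels/µm, doubling a 0.8 µm spacing brings about a third more corrections, and tripling it brings nearly half more. In a bird, a penalty is something to anticipate and check.

The leading explanation is that profiles move or alter more over longer intervals, so that seeds miss small interiors. The particular difficulty of thin axons may owe something to coarse pixels, or may come from their physical size alone.

Begin by converting inner areas from one section to diameters with d = 2√(area/π). If most are below about 4 µm and the images are already to hand, use them all. When substantial photography lies ahead, as here, trace the same representative axons over about 25 µm three times, using all sections, alternate sections and every third. Tally stops, identity swaps and hours, including photography. Then image the remainder at whichever spacing preserves the paths for the least labour.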